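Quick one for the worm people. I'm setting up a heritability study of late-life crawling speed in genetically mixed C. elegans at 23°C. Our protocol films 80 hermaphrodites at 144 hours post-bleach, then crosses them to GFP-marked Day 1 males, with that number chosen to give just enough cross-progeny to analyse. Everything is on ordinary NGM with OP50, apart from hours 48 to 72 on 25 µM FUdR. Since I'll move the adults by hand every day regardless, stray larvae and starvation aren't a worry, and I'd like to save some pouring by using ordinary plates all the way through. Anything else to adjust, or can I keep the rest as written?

At 23°C, a worm reaches hour 48 at around the start of adulthood. On ordinary plates she begins laying soon afterwards, spends most of her self-sperm over the next three days, and arrives at hour 144 as roughly a four-day-old adult with an ageing germline. Daily transfers keep her fed and separate from her larvae, so you are right about starvation and confusion between generations. After filming, however, she still has to mate and produce viable offspring, at an age when that ability is falling.

Under the written protocol, her history is different. She meets FUdR just as reproduction begins, which inhibits DNA synthesis in her germline and embryos, and then has three days off the drug before meeting a male. That would be an odd schedule if its only purpose were to suppress larvae, since exposure would normally continue up to filming. It looks more like a temporary interruption of reproduction followed by recovery, which may leave her better able to breed late. Moving her by hand would not reproduce that effect.

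I cannot be sure of that benefit from the schedule alone, because FUdR can also do lasting damage to fertility. But your 80 was chosen to give just enough cross-progeny in a protocol that includes the pulse, so there is no allowance for untreated mothers doing worse. Young males supply good sperm but cannot be counted on to rescue aged oocytes, and GFP only identifies the cross-progeny that are produced. In a genetically mixed population, the mothers that still breed may also be those that age slowly and crawl fastest. You would then risk a biased heritability estimate as well as too few families, and find out only after all the filming.

The saving is one day's worth of special plates, and establishing that you can do without them would take more work than pouring them. Keep the 25 µM FUdR from hours 48 to 72, and run the rest as written.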